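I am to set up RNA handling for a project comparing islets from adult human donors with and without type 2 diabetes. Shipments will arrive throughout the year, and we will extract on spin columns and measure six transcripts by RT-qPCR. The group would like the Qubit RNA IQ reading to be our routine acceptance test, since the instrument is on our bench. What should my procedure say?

An acceptance test has to reject bad RNA, and I don't yet know that this one will. With Trizol extracts of neonatal pig islets, IQ can look fine while electrophoresis shows severe degradation. There is some evidence, though not much, that those extracts also amplify late or cannot be quantified. None of this is established for adult human islets or columns, so I need my own check. Otherwise, poorer RNA in one donor group might pass for reduced expression.

First, I'll get a Bioanalyzer RNA integrity number (RIN) for each extract before reverse transcription. If I can't get access, I'll try a TapeStation or look at the 28S and 18S bands on a denaturing gel.

Second, I'll assemble our best and worst extracts. This choice matters most, because the set has to contain degraded RNA. If everything is intact, agreement between the scores tells me nothing about whether IQ can catch a failure, and the check stays open.

Third, I'll read IQ on that set, reverse transcribe equal amounts and run a reference gene. I want raw Ct, since normalising could conceal a delay.

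Fourth, I'll plot Ct against RIN and place our limit where Ct starts to increase. Extracts on the wrong side are excluded. I'll also confirm that the two donor groups have similar integrity among the samples that remain.

Finally, I'll see what IQ said about the failures. If it approved an extract with low RIN and late Ct, electrophoresis stays in the routine. If it flagged every bad one, it may do for this material prepared this way.

For now, the procedure will say to record IQ and to accept or reject each extract on its electrophoresis result.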